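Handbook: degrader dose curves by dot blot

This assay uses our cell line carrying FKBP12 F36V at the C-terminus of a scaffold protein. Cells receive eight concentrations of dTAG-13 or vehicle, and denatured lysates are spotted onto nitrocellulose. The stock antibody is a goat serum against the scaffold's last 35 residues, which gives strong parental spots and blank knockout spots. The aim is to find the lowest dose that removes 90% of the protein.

1. Prove that the serum detects the fusion before spotting anything. Western blot parental and vehicle-treated tagged lysates, and require a band about 12 kDa above native. A terminal tag can eliminate the few epitopes that a tail serum recognises, even in denatured samples.
2. Probe a duplicate with an antibody binding far from the tag, because this failure is too little studied to predict. If only that antibody shows the fusion, use it once its specificity is confirmed.
3. Only then compare dosed spots with vehicle spots. Otherwise, blanks could mimic complete degradation at every dose.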